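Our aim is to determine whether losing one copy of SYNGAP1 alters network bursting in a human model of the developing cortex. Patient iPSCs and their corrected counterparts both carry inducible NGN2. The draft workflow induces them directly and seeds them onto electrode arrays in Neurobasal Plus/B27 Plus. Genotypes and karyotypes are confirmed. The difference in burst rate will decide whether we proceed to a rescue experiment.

The genotype contrast addresses our question only if both lines yield forebrain neurons, so the workflow needs two amendments.

Most importantly, the first week on the arrays will be spent in standard Neurobasal with vitamin A-free B27, with Plus beginning on day seven. Seeding in Plus favors a posterior identity. Both genotypes would still fire, and an isogenic control cannot expose an error that it shares.

In addition, because medium alone cannot confer cortical identity, induction will follow six days of LDN193189 (500 nM), PD0325901 (1 µM) and IWP2 (1 µM).

Before unblinding, we will assess day-14 companion wells for widespread FOXG1 and TBR1 and little HOXA1 or PRPH. CUX1/2 and BRN2 will not count, since unpatterned NGN2 neurons express them too. Any consistent identity difference between genotypes will be reported.

The primary endpoint will be week-seven burst rate, compared within each differentiation batch, with batches as replicates. The schedule has been established in few lines, so we will first verify the markers in ours with Plus given immediately, late or never.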